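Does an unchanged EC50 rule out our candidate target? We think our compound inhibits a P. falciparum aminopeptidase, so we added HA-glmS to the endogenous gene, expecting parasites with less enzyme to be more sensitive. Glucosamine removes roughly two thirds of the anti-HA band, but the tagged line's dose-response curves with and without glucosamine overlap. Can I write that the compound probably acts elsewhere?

Not yet, because you haven't shown that these parasites are short of enzyme. Inserting the cassette can itself change expression. If it tripled yours, losing two thirds would merely restore the normal amount. Nobody can predict the size or direction of such a shift from the little evidence available, and anti-HA cannot see the parent's enzyme.

Grow the parent and independent tagged clones with and without glucosamine, in at least three stage-matched biological replicates. Quantify the enzyme with a native antibody or targeted mass spectrometry, normalise for loading, and calculate:

- The baseline is B = untreated tagged / untreated parent.
- The fraction remaining is r = treated tagged / untreated tagged.
- The fraction of wild type is W = B × r.

Give each with its uncertainty, and confirm that glucosamine leaves the parent's expression and growth alone. Then measure EC50 in all four conditions. If W is near one, you never tested sensitivity below normal enzyme levels and need stronger depletion. If W is low and EC50 still matches the parent's, that weighs against your candidate without excluding it.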